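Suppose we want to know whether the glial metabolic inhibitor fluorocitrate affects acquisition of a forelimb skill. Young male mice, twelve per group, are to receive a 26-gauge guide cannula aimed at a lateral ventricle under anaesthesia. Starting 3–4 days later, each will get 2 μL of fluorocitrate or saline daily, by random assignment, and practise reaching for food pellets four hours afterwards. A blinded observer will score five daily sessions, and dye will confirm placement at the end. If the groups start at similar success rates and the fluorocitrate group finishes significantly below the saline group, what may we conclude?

Fluorocitrate is taken up preferentially by glia and blocks aconitase, slowing the citric acid cycle and the supply of glutamine to neurons. Its effects last for hours, so practice four hours after infusion falls within its period of action. From the ventricle it can reach several brain regions, and its preference for glia depends on dose.

The cannula will still be provoking local inflammation at 3–4 days, which might seem to compromise a study of glia. However, both groups carry the same implant and receive the same volume, so the injury alone cannot explain a difference between them. Randomisation and blind scoring protect the comparison, and similar starting scores argue against the drug simply making the mice clumsy from the outset.

We may therefore conclude that, in mice with confirmed placement, intraventricular fluorocitrate impaired acquisition of the reaching skill over five days. This supports a role for glial metabolism in acquiring the skill, although it does not identify the brain region involved.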